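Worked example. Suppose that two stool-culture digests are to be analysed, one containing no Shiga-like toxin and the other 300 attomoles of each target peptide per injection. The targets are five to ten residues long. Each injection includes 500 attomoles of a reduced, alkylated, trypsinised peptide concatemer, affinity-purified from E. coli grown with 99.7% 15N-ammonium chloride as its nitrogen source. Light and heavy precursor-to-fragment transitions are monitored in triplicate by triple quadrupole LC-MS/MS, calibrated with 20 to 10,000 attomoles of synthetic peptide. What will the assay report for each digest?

The obvious reading is that the toxin-free digest gives only heavy peaks, while the positive digest gives co-eluting light and heavy peaks in a ratio of about 300/500, or 0.6.

What could undo this is unlabelled peptide in the standard. Since the label is only 99.7% pure, the concatemer might seem to add a light signal to every injection and make the negative look weakly positive.

However, the 0.3% applies to each nitrogen atom separately. To match the light peptide, a molecule needs 14N at every position. Even a five-residue tryptic peptide ending in lysine has at least six nitrogens, so that fraction is 0.003 to the sixth power, or roughly 7 × 10⁻¹⁶. The 500 attomoles injected contain about 3 × 10⁸ molecules, so incomplete enrichment is unlikely to supply even one fully light molecule. Its real effect is to leave roughly 2 to 5% of the standard one mass unit below fully heavy. Those molecules are still at least five mass units above the light peptide and are excluded by precursor and fragment selection. The small loss of heavy signal is shared by the calibrators and cancels.

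The obvious reading holds. The assay will report the target peptides as not detected in the first digest, with the heavy peaks confirming a working injection, and about 300 attomoles of each per injection in the second, comfortably within the calibrated range.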